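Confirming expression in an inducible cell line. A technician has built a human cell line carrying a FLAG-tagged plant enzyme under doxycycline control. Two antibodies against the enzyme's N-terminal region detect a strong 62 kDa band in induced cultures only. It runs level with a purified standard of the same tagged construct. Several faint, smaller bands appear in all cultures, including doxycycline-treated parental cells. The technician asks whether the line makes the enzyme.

The straightforward reading is correct: the 62 kDa band is the enzyme. Antibody agreement and a tagged standard can mislead when one seeks an untagged, endogenous protein, because overlapping antibodies may share a cross-reaction just where the tag has shifted the standard. Here the target is itself the tagged construct, so any shift affects sample and standard alike. Its appearance only when the transgene is induced also separates it from host background. Record the line as expressing the enzyme, and use that band to choose a doxycycline dose.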